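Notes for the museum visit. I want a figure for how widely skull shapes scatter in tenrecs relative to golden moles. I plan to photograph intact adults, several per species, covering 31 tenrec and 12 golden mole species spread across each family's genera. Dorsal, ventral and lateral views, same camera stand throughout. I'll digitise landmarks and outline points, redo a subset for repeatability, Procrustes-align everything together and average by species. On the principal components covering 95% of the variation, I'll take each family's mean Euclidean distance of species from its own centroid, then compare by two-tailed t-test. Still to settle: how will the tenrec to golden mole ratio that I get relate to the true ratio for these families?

My ratio should be close to the true ratio for the aspects of skull shape that these views capture.

The unequal species counts deserve a quick calculation. A centroid estimated from a sample sits closer to those species than the true centroid does, so scatter is underestimated, and more so in the smaller group. Distances shrink by roughly the square root of (n − 1)/n, which is 0.98 for 31 tenrecs and 0.96 for 12 golden moles. That inflates the ratio by about 3%. The real bias should be smaller still, because I am covering most tenrec species and over half of the roughly 21 golden moles, spread across the genera. A true ratio of 1.50 would become about 1.54 at most from this cause, a shift smaller than the likely uncertainty from which golden moles I happen to include. A mean distance also does not keep growing as species are added, as a range would.

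The rest of the procedure treats the families alike. Joint alignment and shared principal components put them on one scale, retaining 95% of the variation discards little, and species averaging reduces individual and digitising noise, with the repeats showing how large the latter is.

I'll go ahead with all 43 species and report the ratio as measured. A value of 1.5 would mean that tenrec species lie about 50% farther from their family's average shape than golden moles do from theirs.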